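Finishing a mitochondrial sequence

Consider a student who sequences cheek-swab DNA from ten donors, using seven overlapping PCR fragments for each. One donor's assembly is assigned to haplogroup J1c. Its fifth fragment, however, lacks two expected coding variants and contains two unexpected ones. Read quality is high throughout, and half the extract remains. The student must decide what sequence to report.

Most people would run the fifth fragment again and believe it if the calls came back unchanged. Yet that tests the source of only one piece in seven. Because mtDNA is inherited without recombination, discrepancies grouped by fragment suggest a handling error, and they do not reveal which group was mishandled. Usually the lone piece is foreign. Occasionally it alone belongs to the donor.

The student should first look for another lineage that explains the four discrepancies, starting with the other nine donors. She should then go back to the swab extract and amplify both the complete fifth fragment and at least one other where the lineages differ. Leftover PCR products would merely repeat any exchange.

Each fresh sequence gets its own assignment. A fifth fragment that now agrees with a confirmed J1c majority replaces the old one entirely. An unchanged fifth fragment beside a changed majority calls for a whole new genome. Unchanged results fitting one lineage support private mutations, whereas two enduring lineages suggest contamination or nuclear copies. She finishes by checking markers, overlapping reads and the batch for a reciprocal swap.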